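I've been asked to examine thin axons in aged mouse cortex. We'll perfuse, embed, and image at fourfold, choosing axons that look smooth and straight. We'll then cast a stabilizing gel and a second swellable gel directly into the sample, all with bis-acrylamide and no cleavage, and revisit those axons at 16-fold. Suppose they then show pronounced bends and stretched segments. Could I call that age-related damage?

Fixation damage comes to mind first, but pronounced bends from fixation should already show at fourfold, where we'll be selecting straight axons.

What happens between the two images is that fresh polymer grows through existing polymer. Wherever an old structure keeps some capacity to react, new growth can latch onto it. If both must later stretch, the joins restrict how they rearrange, and the strain needn't be shared evenly.

My old structure is the first gel, and later the stabilizing gel too. Joins between them and the final gel could pull an axon out of shape, and I'd be reporting the preparation as pathology. This mechanism is probable rather than established, and I can't predict its size, since some uncleaved protocols work well as they are. Still, I couldn't attribute those shapes to age.

Bis that has reacted at one end leaves a vinyl group hanging from the network, ready to enter the next polymerization. I need to spend those groups while there is no monomer around. I'll give the expanded first gel 2.5 hours at 37 °C in water containing only 0.2% APS and 0.2% TEMED, with gentle agitation. Then I'll wash for 30 minutes at 37 °C and 30 at room temperature, so leftover initiator won't set the next solution early. The stabilizing gel gets the same treatment, with a check that the axon label survives. I'll register the fourfold and final images for adjacent slices with and without quenching. If the joins are responsible, quenched axons should keep their earlier shapes better.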